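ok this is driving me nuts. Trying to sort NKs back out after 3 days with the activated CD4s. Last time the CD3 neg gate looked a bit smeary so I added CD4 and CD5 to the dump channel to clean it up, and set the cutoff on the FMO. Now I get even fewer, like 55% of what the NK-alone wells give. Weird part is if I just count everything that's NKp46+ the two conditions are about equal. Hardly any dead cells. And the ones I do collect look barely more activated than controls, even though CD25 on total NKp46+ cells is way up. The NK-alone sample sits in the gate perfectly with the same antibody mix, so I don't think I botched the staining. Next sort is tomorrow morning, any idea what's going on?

Your dump gate is most likely throwing out the activated NKs. They can pick up CD3 from T cells by trogocytosis, and probably CD4 and CD5 too, so adding markers would make them brighter in the dump, and an FMO cutoff excludes even dim cells. That explains the normal NKp46 count, the missing CD25 and why NK-alone looks perfect. The other candidate is NK cells stuck to T cells.

Check your existing files tonight by gating all live NKp46+ events and plotting dump against CD25. Dump-dim, CD25-high singlets point to transfer, while events as bright as T cells with high pulse width are conjugates.

Tomorrow, drop the dump channel and gate live singlets that are CD56+ and NKp46+ or CD16+, excluding only the CD3-bright cells. Set that boundary just below the real T cells in the co-culture, and use the same gate for NK-alone. To break up conjugates, give the cells 10 minutes in calcium- and magnesium-free buffer with 2 to 5 mM EDTA, pipette well, filter and keep them cold.

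If the boundary is unclear, collect CD3-negative and CD3-dim NKs separately, reanalyse a little of each, and check under the microscope that the dim ones are single cells. Dim CD3 alone isn't contamination. In future cultures, label the NKs with CFSE or CellTrace Violet before mixing, controls included, and sort on the dye, allowing for dilution as they divide.

I wouldn't use the earlier sorts to judge activation, since they probably selected the NKs that responded least.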